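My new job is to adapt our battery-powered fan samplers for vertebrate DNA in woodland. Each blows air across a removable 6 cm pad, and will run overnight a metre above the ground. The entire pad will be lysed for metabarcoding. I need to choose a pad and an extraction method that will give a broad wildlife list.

Grease would stop particles bouncing off, but whatever I put on that pad ends up in the lysate. An aid to capture can become an obstacle to detection once it shares a tube with the sample. I could lose the rarer animals and blame the fans.

On unpowered collectors, stickier isn't better. Dry cotton gauze can roughly double paraffin's best taxon count, provided it is extracted with DNeasy Blood & Tissue. Paraffin probably disturbs the chemistry, though area and mounting may matter too. Adhesive plate seals give spurious bands even after inhibitor removal.

Forced air could change the ranking, so I'll treat cotton with DNeasy as a candidate. I'll run equal-sized cotton and paraffin pads side by side at matched airflow, randomise each type between DNeasy and Zymo Quick-DNA, and keep whichever combination gives clean bands and the most wild taxa per pad.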